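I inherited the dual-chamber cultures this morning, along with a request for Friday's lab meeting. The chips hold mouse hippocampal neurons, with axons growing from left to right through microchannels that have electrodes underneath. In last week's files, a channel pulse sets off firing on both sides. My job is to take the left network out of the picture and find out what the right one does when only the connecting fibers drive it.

My first thought is tetrodotoxin on the left. But what has to keep working? I need sodium channels in axons just a short way from that well. Counterflow might protect them on paper, yet I can't trust that calculation in channels stuffed with axons. I could lose something like nine tenths of my evoked responses, and healthy spontaneous firing on the right would give me no warning.

All I really need is to stop backward spikes from recruiting the left network through its synapses. So I'll use CPP for NMDA receptors and CNQX for AMPA/kainate receptors, starting at 50 µM each. A little seepage into the channels won't stop conduction.

First I need baselines, both spontaneous and evoked. I'll give 200 biphasic pulses at ±800 mV and 260 µs per phase, one every 3 seconds. Next comes a sham medium swap with its own recording, then the drugs on the left and the same train again. Each time I pipette, I'll throw away the next 20 minutes.

The right side should sit about 2 mm higher, judged by height because volumes mislead in differently shaped wells. From ρgh, that buys about 10 Pa per millimeter.

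I'll count each electrode's spikes 10–300 ms after every pulse. I want the left response gone and the right one intact. If the right fades, I'll look for antagonist getting across. I'll also inspect the left for leftovers. Intrinsic and antidromic spikes can remain, and other transmitters could sustain bursts.

The right side may peak earlier, and its big spontaneous bursts may become a bit weaker and more frequent, so I'll keep big and small bursts apart. I can't say "monosynaptic" without early, time-locked spikes that vanish when I block receptors on the right.

The seepage explanation is inferred, and the evidence is thin, so my own before-and-after recordings must decide.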